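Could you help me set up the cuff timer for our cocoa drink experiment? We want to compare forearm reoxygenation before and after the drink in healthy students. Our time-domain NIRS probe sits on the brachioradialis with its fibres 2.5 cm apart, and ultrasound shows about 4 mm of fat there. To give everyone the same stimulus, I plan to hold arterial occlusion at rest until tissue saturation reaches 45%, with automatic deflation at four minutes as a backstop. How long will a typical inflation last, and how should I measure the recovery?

A quick estimate of two to three minutes would give you a protocol in which most people hit the backstop before the target. That estimate needs a fall of around 11 percentage points per minute, which a clinical continuous-wave oximeter can show. For your setup, plan on about 4, starting near 70%. Neither deeper sensing nor an oxygen consumption calculation justifies assuming more, because reported saturation depends on the sampled tissue and the algorithm.

Time to target is (baseline − target)/rate, so (70 − 45)/4 gives just over six minutes if the slope holds. Rates of 3 to 5 give roughly five to eight minutes.

I would release everyone at a fixed four minutes, expect a minimum near 54%, and record each person's actual value. Confirm occlusion by loss of the finger pulse. Fit recovery from release until the trace crosses baseline, expecting about 1 point per second before an overshoot.

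These planning values have narrow support, so run a few volunteers and fit their first-minute slopes before finalising the timer.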